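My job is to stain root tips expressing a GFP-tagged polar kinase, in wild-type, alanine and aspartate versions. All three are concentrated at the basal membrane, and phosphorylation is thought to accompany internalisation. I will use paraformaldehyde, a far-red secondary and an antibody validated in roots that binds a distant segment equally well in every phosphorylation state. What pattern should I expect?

This protein changes its chemical state as it moves. A probe selective for one state sees only part of such a population, and may miss the largest pool altogether. With a phosphosite antibody I might find blank wild-type membranes, probably because the phosphorylated kinase is a fleeting internal fraction that needs trapping. An aspartate mimic, if recognised, could stain there anyway, being immune to phosphatases.

All of that depends on binding being sensitive to the phosphate. My antibody binds either way, so it reports total kinase, just as GFP does.

I expect basal staining that follows GFP in all three lines. I'll use untreated wild type as the positive control and the knockout as the negative, and troubleshoot the run if wild-type membranes come out blank.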